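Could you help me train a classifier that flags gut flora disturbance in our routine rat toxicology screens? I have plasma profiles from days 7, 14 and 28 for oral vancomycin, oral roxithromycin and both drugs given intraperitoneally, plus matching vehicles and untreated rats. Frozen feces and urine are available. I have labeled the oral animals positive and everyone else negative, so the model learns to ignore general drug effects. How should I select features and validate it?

Take the injected animals out of the negative class first. That matters more than the choice of algorithm. Roxithromycin enters the gut after injection, and even vancomycin, with mainly renal clearance, can lower secondary bile acids and hippuric acid when repeatedly given intraperitoneally. Your labels could teach the model to ignore its best features.

1. Establish exposure independently. Measure drug and community composition in feces from every antibiotic arm, with vehicles for comparison. Evidence on injected animals is limited to small groups of male rats, and biliary delivery of vancomycin is unconfirmed. Remember that metabolites can move while composition barely changes.

2. Confirm that fasting and bleeding times matched. Cholic acid can span a thousandfold among controls, so use your control variance to judge whether you have enough animals.

3. Convert each measurement to log10(value / median of concurrent untreated controls). Fit treatment and day as fixed effects with a random animal effect, and contrast each arm with its own vehicle.

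4. Apply Ward clustering to the t-values of responsive metabolites. An injected arm that joins the oral arms and repeatedly loses several secondary bile acids cannot serve as a negative. Label it positive if the fecal results support that, and otherwise leave it out of training.

5. Choose features by what they mean. Secondary bile acids should fall by both routes, usually less after injection. Rising taurine-conjugated primary bile acids are more selective for gut exposure, but requiring them could miss injected vancomycin. Hippuric acid tends to fall regardless of route and needs host glycine conjugation, so it should never trigger a flag alone.

6. Run kidney injury markers on the urine, so that you do not train on vancomycin nephrotoxicity.

7. Fit a penalized logistic model with vehicle and untreated rats as negatives. Keep each animal's samples in one fold, do any data-driven selection within folds, and validate on new drugs before screening.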